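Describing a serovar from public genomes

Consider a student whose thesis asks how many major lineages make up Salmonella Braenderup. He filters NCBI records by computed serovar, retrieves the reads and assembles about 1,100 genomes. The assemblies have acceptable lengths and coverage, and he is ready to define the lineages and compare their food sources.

Precomputed serovars do not always survive a rerun of the same software. The changes can point mainly to one relative, so an apparent lineage may be another serovar. How often this happens is poorly known and must be measured in each collection.

The student should run SeqSero2 himself, plus SISTR on assemblies and bettercallsal on reads. He calculates pairwise concordance as matches over isolates compared, separates partial formulas and likely mixtures, and groups the remaining conflicts by serovar and antigen.

Each group then faces two tests, alongside confirmed references and undisputed genomes. One is a tree of the antigen locus in question: fliC, fljB or rfb. The other is genome clustering, performed separately on core genome MLST (cgMLST) alleles and gene content. When both support the local calls against the database, he reassigns the group. SISTR's cgMLST label has no veto, since it can lend the nearest reference's name to an antigenically distinct organism.

Genomic distance alone leaves a group unresolved, because serovars may be polyphyletic. He counts lineages with and without such groups and seeks confirmation with antisera.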